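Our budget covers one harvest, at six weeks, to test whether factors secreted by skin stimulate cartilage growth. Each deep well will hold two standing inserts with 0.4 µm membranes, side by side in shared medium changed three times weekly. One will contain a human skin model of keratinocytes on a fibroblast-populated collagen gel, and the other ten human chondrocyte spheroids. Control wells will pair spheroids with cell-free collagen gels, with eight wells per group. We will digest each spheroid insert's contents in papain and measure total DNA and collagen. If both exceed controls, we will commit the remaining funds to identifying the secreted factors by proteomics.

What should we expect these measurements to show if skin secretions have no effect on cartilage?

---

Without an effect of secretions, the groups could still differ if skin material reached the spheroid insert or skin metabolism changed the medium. Nutrient depletion would probably lower both totals, whereas stray fibroblasts would raise both. Pores of 0.4 µm should stop them, but the inserts share a floor for six weeks and about eighteen medium changes. Just a hundred escaped cells doubling ten times would give roughly 100,000, or 0.6 µg of DNA, and the digest would count them and their collagen as cartilage.

No calculation from the layout shows whether any escape. That part has been observed experimentally: fibroblasts from collagen-based tissues can turn up in a neighboring insert within about three weeks and coat its contents with cells and matrix. The route is unknown, the evidence is thin and results differ among laboratories, so check your own wells.

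Both measures could therefore exceed controls even if secretions do nothing, although I cannot say how likely that is. Run the comparison with stably fluorescent fibroblasts, and image the spheroid inserts weekly and again before rinsing and digestion. Commit to proteomics only if the increase holds in wells whose spheroid inserts contain no labeled cells.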